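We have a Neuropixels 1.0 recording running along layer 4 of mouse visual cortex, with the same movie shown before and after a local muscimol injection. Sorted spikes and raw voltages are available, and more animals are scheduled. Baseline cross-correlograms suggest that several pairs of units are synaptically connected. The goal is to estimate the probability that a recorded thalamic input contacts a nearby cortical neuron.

Connection probability is connected axon–neuron pairs divided by tested axon–neuron pairs. Both counts depend on identifying the axons.

Write each unit's rate as r_after = f × r_before. Muscimol inhibits local somata directly, pushing f toward 0.02. Thalamic spikes begin elsewhere, suggesting f = 1. However, cortex feeds back to thalamus, and terminals might also respond to muscimol. Neither explanation is established, but axonal f can be about 0.2.

It follows that demanding unchanged firing would reassign thalamic connections to cortex. The useful contrast is f_candidate against f_neighbors, roughly tenfold, and it requires stable waveforms and nearly silent neighbors.

Underdosed somata also keep firing, so independent evidence is necessary. Retain small, multipeaked clusters, correct channel sampling offsets, and average up to 50,000 raw spikes each. With the display clipped near 5 µV, require a second peak exceeding 1 ms and 10 channels.

Compute connection probability from baseline spikes using units meeting both criteria, omitting conflicting cases. No cutoff for f is validated, and findings vary between laboratories, so check in the next animals that thalamic silencing abolishes the residual spikes.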